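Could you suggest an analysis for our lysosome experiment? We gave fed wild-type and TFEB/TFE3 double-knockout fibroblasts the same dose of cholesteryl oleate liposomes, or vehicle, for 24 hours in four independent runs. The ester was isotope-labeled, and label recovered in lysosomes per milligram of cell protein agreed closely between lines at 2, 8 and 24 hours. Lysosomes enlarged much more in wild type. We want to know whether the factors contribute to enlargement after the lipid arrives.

Your equal-dose comparison is the right one to analyze. Such designs mislead when one line receives less cargo. Fed TFEB/TFE3 knockouts can accumulate less dextran and no detectable added cholesterol from liposomes, in which case you would measure uptake and adjust each line's dose to equalize loads. That behavior is inconsistent across labs and needs checking in each pair of lines. Your isotope measurements already supply the check, because lysosomal loads agree from early on through the endpoint.

Keep the doses as they are. Segment lysosomes with identical settings, blind to genotype, and calculate one mean area per condition per run. Fit area = genotype + treatment + genotype × treatment, with run as a block. Report the interaction and its confidence interval, which describe how much the lipid's effect differs between lines. Show the label measurements beside it.

A clearly smaller knockout response supports a contribution after delivery. To strengthen the case that the lipid acts through these factors, confirm that it sends them into the nucleus and induces their targets in wild type.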